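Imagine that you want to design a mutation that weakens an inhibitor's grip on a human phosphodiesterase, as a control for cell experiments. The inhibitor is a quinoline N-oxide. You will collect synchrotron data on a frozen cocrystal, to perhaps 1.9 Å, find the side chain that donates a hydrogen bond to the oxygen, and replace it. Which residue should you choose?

First find that oxygen in a map calculated with no ligand and no waters in the pocket. Why bother, when the chemist has told you where it is? Because in a bacterial IMP dehydrogenase, this class of ligand shows up with the oxygen on carbon, and you should check for that in your protein. Restraints would quietly hold the atom some 2.5 Å from where it belongs, and you could mutate the wrong residue.

So settle which way round the ring lies, and then look. Does the oxygen density join the nitrogen? Keep your N-oxide. Does it sit 1.2–1.4 Å from the carbon next door? That indicates migration, so refine both isomers alike, with N–O around 1.30 Å and C=O around 1.24 Å. Weigh the local difference peaks, oxygen B-factors and hydrogen-bond partners, because R-free won't tell you. When you can't distinguish them, keep the N-oxide and admit the ambiguity.

Deposit what the map supports, and tell readers what went in and what you built. Choose your mutation from that oxygen's contacts only when the density puts it on nitrogen.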